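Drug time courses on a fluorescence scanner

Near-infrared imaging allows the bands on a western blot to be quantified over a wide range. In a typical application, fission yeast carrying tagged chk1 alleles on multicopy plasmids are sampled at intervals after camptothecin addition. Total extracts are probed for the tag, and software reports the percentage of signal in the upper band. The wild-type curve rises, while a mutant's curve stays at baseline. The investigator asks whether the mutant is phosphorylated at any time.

A flat curve leaves this question open. The scanner must still distinguish a minor upper band from the edge of an intense lower one. High gene dosage makes the shifted proportion small, and a weakened mutant can stay beneath the detection limit throughout. Every time point shares that limit, and the rising control demonstrates sensitivity only to normal responses.

Choose a time when wild-type phosphorylation is strong, and harvest large treated and untreated cultures of the mutant, wild type, S345A and empty vector. Lyse them cold with phosphatase inhibitors and capture Chk1 from 10 mg of protein using anti-tag antibody and protein A beads. Wash, elute and prepare two blots, one for phosphorylated serine 345 and one for the tag.

The mutant is positive if the drug reproducibly induces even a trace of phospho-specific signal. A blank lane is interpretable only alongside comparable Chk1 recovery, an induced wild-type band and blank negative controls. It then supports "no detectable S345 phosphorylation" at that time. The procedure's false-negative rate is unknown, so question a negative if the mutant retains checkpoint delay.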